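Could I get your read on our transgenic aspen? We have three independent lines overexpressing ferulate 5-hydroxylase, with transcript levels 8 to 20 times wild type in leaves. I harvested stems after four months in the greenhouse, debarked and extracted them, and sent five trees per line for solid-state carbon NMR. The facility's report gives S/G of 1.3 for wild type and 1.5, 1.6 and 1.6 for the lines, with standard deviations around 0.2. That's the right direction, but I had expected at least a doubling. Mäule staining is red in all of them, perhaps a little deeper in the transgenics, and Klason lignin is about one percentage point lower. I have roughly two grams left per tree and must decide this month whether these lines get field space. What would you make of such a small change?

I wouldn't reject these lines yet, because solid-state NMR could be hiding a large change. Your wild type looks low, as aspen is usually around 2.

Ask how the facility calculated S/G. Subtracting a softwood spectrum can roughly halve it and shrink differences, probably because softwood's 153 ppm shoulder removes real S signal. If they subtracted, request constrained peak fitting of the same spectra. Even then, non-etherified S at 148 ppm gets counted as G, compressing high ratios.

The subtraction bias may not hold everywhere, so check by sending about 20 mg per tree, including wild type, for thioacidolysis. It samples only ether-linked units, so compare against your own controls. Pyrolysis GC/MS is a good alternative if quicker. Mäule staining can't settle this, since wild type already stains red.

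Reserve the field space meanwhile, and plant the lines showing a clear rise. If the change is still small, check expression in developing xylem, because leaf transcripts can mislead, particularly with a 35S promoter.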